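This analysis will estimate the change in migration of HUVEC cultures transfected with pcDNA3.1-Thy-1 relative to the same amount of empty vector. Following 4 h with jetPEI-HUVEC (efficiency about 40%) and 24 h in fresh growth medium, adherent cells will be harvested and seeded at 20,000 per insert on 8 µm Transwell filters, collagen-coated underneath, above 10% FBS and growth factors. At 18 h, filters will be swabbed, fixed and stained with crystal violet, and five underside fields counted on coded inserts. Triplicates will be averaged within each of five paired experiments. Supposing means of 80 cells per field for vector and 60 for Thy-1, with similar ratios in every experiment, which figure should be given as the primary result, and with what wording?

We start with 60/80 = 0.75. Suppose that reading proved wrong despite consistent pairs and coded counts. Which step would we have missed?

The best candidate lies between seeding and counting. If Thy-1 cells survived or multiplied less, we would find fewer underneath even with unchanged motility, and swabbing removes the evidence on top. We would need about a quarter fewer cells overall. However, both arms receive the same reagent and DNA amount, recover for a day, and are seeded in equal numbers from adherent cells. Eighteen hours also allows limited division, so a gap that large is unlikely. A parallel plate counted at 18 hours would check it.

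Should we correct for 40% transfection? Dividing 25% by 0.4 gives about 63%, but that assumes equal baseline migration and no effects on neighbouring cells. Our question concerns whole cultures, so we leave the figure uncorrected.

We report: "Thy-1-transfected HUVEC cultures showed 25% less Transwell migration than empty-vector cultures at 18 h (60 versus 80 cells per field; five paired experiments; transfection efficiency about 40%)." We add a confidence interval calculated from the five paired ratios.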